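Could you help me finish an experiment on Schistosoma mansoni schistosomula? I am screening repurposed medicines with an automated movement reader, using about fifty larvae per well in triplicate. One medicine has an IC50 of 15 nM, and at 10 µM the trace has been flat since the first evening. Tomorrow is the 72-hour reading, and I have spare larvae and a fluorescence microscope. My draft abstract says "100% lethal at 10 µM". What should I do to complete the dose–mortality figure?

Stain tomorrow's larvae for viability, and hold back "100% lethal" until you have the counts. Your reader records the same flat trace for a paralysed larva and a dead one. Juvenile liver flukes can remain alive for days while wholly immobile, even at around a thousand times a motility IC50, so your large dose margin is no assurance of death.

The recipe below is for liver flukes and needs validating on your schistosomula.

1. Today, try it on healthy spare larvae and on some killed by heat. They should stain green and red respectively. Adjust the conditions if they do not separate cleanly.
2. Tomorrow, take the final movement reading and express it relative to the 72-hour solvent wells, because control activity can drift.
3. Immediately wash those same larvae three times with phosphate-buffered saline at 37°C, taking care not to lose them. Include solvent and killed controls.
4. Add fluorescein diacetate to 0.5 µg/mL and propidium iodide to 4 µg/mL. Leave for 20 minutes at 37°C in the dark and capture both channels.
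5. Once the controls look right, classify larvae that are only green as viable and those that are only red as dead. Keep a third tally for doubtful ones.
6. For each dose, calculate viability as 100 × viable larvae / larvae examined, and give the counts for each replicate.

Plot movement and viability in separate panels, and describe 15 nM as the IC50 for motility inhibition. Any still, green larvae are "immobilised but viable at 72 hours". To learn whether they recover, wash the drug out of parallel wells and continue culture.

If staining fails, state how many larvae moved and leave survival as "not determined". Another movement run would not fill that gap. The medicine may still deserve follow-up, since paralysis can be therapeutically useful.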